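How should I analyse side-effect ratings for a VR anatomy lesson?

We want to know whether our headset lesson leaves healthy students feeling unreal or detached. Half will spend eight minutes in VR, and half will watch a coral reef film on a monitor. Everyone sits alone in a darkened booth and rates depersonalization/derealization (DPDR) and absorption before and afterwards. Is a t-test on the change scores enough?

Replace the reef film with a neutral factual article before you collect anything. Keep the booth, lighting and eight minutes the same, and ask people to read until you stop them.

Passively watching nature footage alone in dim light can itself raise DPDR in people with average or high trait dissociation. If the film and the headset both cause detachment, your t-test could make a real side effect look negligible. Reading keeps people mentally active and appears to leave DPDR fairly steady. It can still raise absorption, so keep those scores apart.

Collect trait dissociation on another day, then fit this model for each score:

`score ~ condition * time * trait + (1 | participant)`

Your main contrast is the change after VR minus the change after reading. If you want the reef, make it a third arm.

Support for reading is limited and comes from outside VR, so estimate your readers' own DPDR change at low, average and high trait scores. If it climbs, similar group results cannot clear the headset.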